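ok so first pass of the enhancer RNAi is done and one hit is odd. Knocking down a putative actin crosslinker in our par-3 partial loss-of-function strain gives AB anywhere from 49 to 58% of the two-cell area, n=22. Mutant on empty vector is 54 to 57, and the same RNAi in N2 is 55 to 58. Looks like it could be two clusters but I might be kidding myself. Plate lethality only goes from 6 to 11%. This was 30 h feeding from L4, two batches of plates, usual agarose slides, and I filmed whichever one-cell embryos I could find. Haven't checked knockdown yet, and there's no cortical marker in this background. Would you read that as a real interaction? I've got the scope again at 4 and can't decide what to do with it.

I'd call it a promising candidate, but not yet an interaction. An AB of 49% is well outside both controls, and a wider spread is what partial enhancement often looks like. However, 22 embryos can't establish two clusters, and 6 versus 11% lethality could be plate variation.

My main worry is that you filmed whichever zygotes you found. Those mounted before pronuclear migration establish polarity under compression, which can make a weakly polarizing strain variable, and meiotic ones are also sensitive to osmolarity. It may not apply to yours, but a cortex short of both PAR-3 and a crosslinker might fail on a pad that both controls tolerate, yet manage in the mother. That would also fit the low lethality, although mildly symmetric embryos can hatch. The other good explanation is a real interaction with uneven knockdown.

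Before 4, plot AB area against time from the start of filming to cleavage, marking plate batch and mother if you know them. Low values in the earliest-mounted embryos point to the mount, while grouping by batch or mother points to RNAi strength. Check too that the low ones aren't tilted.

I'd spend the session on stills of freshly dissected two-cell embryos, which polarized in utero and are much quicker to collect than movies. Aim for 30 to 40 from the mutant on RNAi and about 20 from each control, using several mothers and both batches. Take them promptly, with both nuclei in focus and before AB rounds up, and measure blind. If the low tail persists, the pad didn't create it and you probably have an enhancer. If it vanishes, next compare young zygotes on pads and in hanging drops of Shelton's medium to confirm the sensitivity. For routine pad movies in every group, accept only zygotes already at pronuclear migration or later when the coverslip lands. Two visible pronuclei aren't enough.

Freeze some worms from each batch today for qPCR, and sequence the clone. If the hit holds, repeat with 40 to 48 hours of feeding or injected dsRNA, plus a nonoverlapping fragment. Stronger knockdown should push more embryos toward 50%, and at that point it's worth crossing in NMY-2 and PAR-2 markers.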